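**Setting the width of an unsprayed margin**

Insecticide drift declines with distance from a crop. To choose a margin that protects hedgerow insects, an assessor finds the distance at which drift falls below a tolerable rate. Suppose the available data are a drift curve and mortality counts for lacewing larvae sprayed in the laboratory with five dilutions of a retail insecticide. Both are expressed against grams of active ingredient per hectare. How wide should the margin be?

First establish what the larvae received. An understrength product overstates their tolerance and makes the margin too narrow, however well the sprayer was calibrated. Limited evidence suggests labels can be wrong by a quarter or more in either direction, so assay three portions of the pack by validated chromatography. Analyse the spray solutions too, and measure deposits by weighing sprayed discs, repeating the test if necessary. Refit mortality against delivered rate (g/ha), which is measured concentration (g/L) × measured deposit (L/ha). Only then derive the tolerable rate and read off the distance.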